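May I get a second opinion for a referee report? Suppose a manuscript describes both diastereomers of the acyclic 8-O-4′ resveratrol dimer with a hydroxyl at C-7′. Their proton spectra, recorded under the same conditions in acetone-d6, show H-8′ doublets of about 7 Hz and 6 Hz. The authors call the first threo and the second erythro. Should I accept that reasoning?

Yes. The larger-coupling rule breaks down for these dimers in DMSO-d6, where both isomers give about 6–7 Hz and carbon shifts are needed to distinguish them. These spectra are in acetone-d6, where the resveratrol-derived alcohols do separate, with threo about 1 Hz higher. The authors also have both isomers and are reading H-8′, which avoids any extra splitting from the hydroxyl. Make your ordinary check that the tabulated values match the spectra, and accept the assignment.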